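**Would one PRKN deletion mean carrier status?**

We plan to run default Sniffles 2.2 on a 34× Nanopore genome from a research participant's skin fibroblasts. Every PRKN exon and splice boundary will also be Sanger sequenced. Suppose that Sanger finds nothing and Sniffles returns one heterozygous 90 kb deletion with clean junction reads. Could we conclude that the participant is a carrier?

**Best answer**

Most people would worry about an overlooked coding point mutation, but your Sanger sequencing covers that.

I'd ask what a second variant must do to get listed. Any compulsory test excludes the real cases that can't satisfy it. Protein biochemists meet this when they demand that partners pull each other down: true partners often work in only one direction, possibly because a tag is buried.

Your compulsory test is the depth drop required of deletions over 50 kb. Uneven coverage can defeat it, making a compound heterozygote resemble a carrier.

So the genotype would be undetermined. Sniffles can call your deletion perfectly and miss a larger one on the other allele. Plot depth over PRKN and a few megabases either side, then rerun with `--long-del-coverage 1.5`. Verify new calls by depth and junction reads, and phase them. Inspect raised depth too, since large gains can elude tuning and realignment.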